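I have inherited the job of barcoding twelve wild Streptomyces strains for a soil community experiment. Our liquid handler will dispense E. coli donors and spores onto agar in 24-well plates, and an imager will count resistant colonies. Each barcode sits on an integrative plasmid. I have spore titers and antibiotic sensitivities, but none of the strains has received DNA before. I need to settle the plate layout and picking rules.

The default would be soy flour mannitol agar in every well, ET12567/pUZ8002 as donor, and a range of cell ratios. Its weakness is that an unsuitable agar can blank the entire range, making a workable strain look intractable.

I'll therefore spend wells on media first. Every strain gets both the soy medium and casein starch agar, each containing 10 mM MgCl₂. If a strain sporulates better on ISP4, I'll add that too, although sporulation isn't a proven guide to transfer. Little is known about how widely casein starch wins, so each strain needs its own comparison.

Across those media I'll run ET12567/pUZ8002 and S17-1. Avoiding methylation helps only where the recipient restricts methylated DNA, and elsewhere S17-1 may raise yields by an order of magnitude or more. Each strain and agar also needs a plasmid-free donor well, which should stay blank.

Imaging must continue through at least day ten, and the picker mustn't reject glossy, bald colonies. Magnesium can reversibly give exconjugants that appearance. I'll transfer them to selective agar lacking added magnesium or calcium and verify integration by PCR.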